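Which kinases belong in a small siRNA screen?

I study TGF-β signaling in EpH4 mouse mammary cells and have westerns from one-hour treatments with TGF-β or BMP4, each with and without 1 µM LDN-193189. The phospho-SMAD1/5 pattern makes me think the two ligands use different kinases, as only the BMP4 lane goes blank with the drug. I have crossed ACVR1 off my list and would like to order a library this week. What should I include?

TGF-β-induced SMAD1/5 phosphorylation is only partly sensitive to a dose of LDN-193189 that eliminates the BMP response, even where it depends on ACVR1. Your pattern is therefore expected, and ACVR1 belongs back on the list.

Normally TGFBR1 activates ACVR1, which phosphorylates SMAD1/5. Drug-bound ACVR1 may still hold the substrate close enough for TGFBR1 to phosphorylate it weakly. That explanation is unproven, but you can easily test whether your band behaves in the familiar way.

Before ordering anything, repeat the stimulation with 1 µM LDN-193189 plus SB-431542 at 0.125 and 0.25 µM. Run no-ligand, vehicle and single-drug lanes beside them, along with 10 µM SB-431542 as a complete block. Probe for both phospho-SMAD1/5 and phospho-SMAD2. The former is more sensitive to TGFBR1 inhibition, so the mixture should erase your leftover band while SMAD2 remains strongly phosphorylated.

If it does, the band gives you little reason to hunt for a new kinase. To learn whether the ACVR1 protein is required, knock it out, because an inhibited receptor is still physically present.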